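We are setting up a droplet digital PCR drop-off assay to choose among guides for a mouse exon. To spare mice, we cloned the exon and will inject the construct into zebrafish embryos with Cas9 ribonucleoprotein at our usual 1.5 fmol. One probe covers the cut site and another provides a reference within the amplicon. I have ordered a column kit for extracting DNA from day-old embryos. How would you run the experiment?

The most important change is to extract DNA from isolated nuclei. Injected plasmid seems to sit largely unedited in the cytoplasm, and your columns would recover it along with the nuclear copies. Each intact copy would count as wild type, so even precise droplet counts would understate editing.

1. Raise the ribonucleoprotein to about 3 fmol. Put it into the yolk after injecting 10 pg of plasmid into the cell, so nothing is cut in the needle.
2. At 24 hours, dechorionate, wash and homogenize 20 embryos in ice-cold buffer. Centrifuge at 10,000 × g for 8 minutes, retaining both fractions.
3. Take up the pellet in 200 µL of buffer, layer 200 µL of 1 M sucrose in PBS beneath it, and centrifuge cold at 5,000 × g for 8 minutes. Do this twice.
4. Extract the final pellet for droplet PCR.

The approach has had little validation, so confirm that drop-off is higher in nuclei than in supernatant. Treat the values as a ranking at equal doses, rather than predicted efficiencies in mice.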